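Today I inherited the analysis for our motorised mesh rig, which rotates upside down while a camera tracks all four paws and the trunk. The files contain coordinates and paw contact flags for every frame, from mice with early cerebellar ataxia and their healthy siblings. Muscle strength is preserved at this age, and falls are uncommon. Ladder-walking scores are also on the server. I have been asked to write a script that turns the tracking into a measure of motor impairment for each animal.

Loss of rear paw contact is part of normal climbing upside down, and ataxic mice with preserved strength tend to avoid it. If I simply sum the frames with missing contacts, my script could give the healthiest siblings the worst scores.

I therefore need to classify events. Rear contacts off with front contacts maintained will be a hindlimb release, tentatively a good sign. Contact loss running straight into a fall will be a failure, as will a visibly missed grasp. Front paw releases will stay separate and uninterpreted.

I also need a stillness detector, since the affected animals are likely to stop in short bouts. A 3 s filter would erase many of those. I will begin at 1 s, compare the output with blinded hand scoring of pilot clips, and then freeze the setting. The script will export releases, stops and still seconds, each divided by hanging time, plus latency and cutoff status.

I cannot assume that this lightly tested interpretation fits our line. I will compute Spearman correlations with ladder errors, one genotype at a time. Should releases rise with errors, I will revisit their label.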